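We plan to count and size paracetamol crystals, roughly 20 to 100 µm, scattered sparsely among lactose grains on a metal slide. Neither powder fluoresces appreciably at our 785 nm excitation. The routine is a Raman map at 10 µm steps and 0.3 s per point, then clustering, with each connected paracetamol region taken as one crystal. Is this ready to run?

Best answer. Fluorescence is the usual fear, but your powders give little at that wavelength. I'd look instead at drawing shapes from pass-or-fail identifications. When a signal weakens near an object's border, a hurried reading fails there first, so objects shrink, break up or disappear.

With microplastics, this can pull down the count and especially the area. Other labs' findings are mixed, and for your crystals it is only a suspicion, but you could end up calling the powder finer than it is.

So I wouldn't run it unchecked. Get outlines from a darkfield photograph, using local thresholding validated against several hand-marked images. Identify each grain from one longer central spectrum, starting at about 20 s, and try several spots on a few grains to confirm that one is representative. Count and size the confirmed paracetamol optically. If you still want the map, overlay one on that result and compare areas, which should reveal any trimming.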